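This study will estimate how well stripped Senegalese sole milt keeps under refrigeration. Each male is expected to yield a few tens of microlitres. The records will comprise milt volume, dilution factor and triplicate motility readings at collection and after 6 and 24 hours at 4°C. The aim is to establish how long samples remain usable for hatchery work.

The conventional choice would be to collect dry, select clean fractions, measure and dilute. However, urine is virtually unavoidable and apparently activates sperm, so handling damage would shorten the storage life we estimate.

We will therefore aspirate all milt, contaminated or otherwise, directly into syringes holding extender at four times the lowest expected yield. Milt volume will be calculated as final volume minus preload, and extender topped up to four times that value. Appearance will not justify exclusion. For each time point, we will report the proportion of samples still motile and their mean motility.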